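Read quickly, a regression of brain diffusion MRI on the spread of nerve fibre directions can seem to show surrounding space replacing axons. But regions where fibres fan out also tend to have less myelin, so the slope carries a density effect too. Fitting the tissue measures together changes the interpretation.

My other reading was on travelling brain waves. A coarse recording grid makes intricate waves look faster, probably because averaging cancels timing differences that run in different directions. The condition with more fine structure can then wrongly rank as fastest. In both cases, the things compared differ in a second quantity that leaks into the measurement.

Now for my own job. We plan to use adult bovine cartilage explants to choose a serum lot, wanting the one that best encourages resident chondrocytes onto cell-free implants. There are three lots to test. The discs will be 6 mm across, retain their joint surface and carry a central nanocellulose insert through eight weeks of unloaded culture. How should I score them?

Counting cells on the insert is tempting, but each serum also bathes the tissue that supplies them. Where treatments change the supply, the best-supplied group looks best at attracting. My count corresponds to the MRI slope or the wave speed, and my counterpart of myelin or fine structure is surface breakdown. Over weeks, cartilage can lose its outermost layer, which appears to let chondrocytes escape. I might order a year's stock of whichever serum preserves cartilage worst.

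Not every lab finds this, so I'll test for it by scoring erosion and insert cells together in every section. That means vertical cuts, coded slides, fresh discs as a baseline, and grades from 0 (smooth) to 3 (surface gone). Using several animals, I'll plot count against grade, one point per disc, and compare lots at similar grades. Unlike the MRI analyst, I have a treatment that may itself change the second quantity, so I'll report unadjusted counts too. If the lots barely overlap in erosion, I won't rank them for attraction.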